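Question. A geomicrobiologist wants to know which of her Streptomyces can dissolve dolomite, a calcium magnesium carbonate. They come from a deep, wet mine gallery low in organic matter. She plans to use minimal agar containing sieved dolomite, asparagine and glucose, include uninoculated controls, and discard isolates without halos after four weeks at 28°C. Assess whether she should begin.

Model answer. Isolates will be rejected after one trial with a ready food supply. Abundance can let cells bypass processes that matter during shortage, so those processes escape measurement. Toxicologists see this when liver cancer cells in glucose barely respond to certain liver-damaging oligonucleotides, probably because they can manage with injured mitochondria. Replacing glucose with galactose exposes the toxicity.

Her sugared agar could be an equally forgiving medium, leading her to throw away real dissolvers, though no shared mechanism is established.

With calcium carbonate, glucose can suppress clearing by cave Streptomyces on minimal agar while promoting it on dilute nutrient agar. The suppression has no known cause, and its extension to dolomite needs checking. She should first amend the plan, pairing sugar-free dolomite plates with identical ones containing 5 g/l glucose. Because dolomite dissolves slowly, she should also run that pair with 2 g/l CaCO₃. Dolomite halos appearing only without sugar would confirm the suspicion, and she should keep any isolate that clears any plate.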